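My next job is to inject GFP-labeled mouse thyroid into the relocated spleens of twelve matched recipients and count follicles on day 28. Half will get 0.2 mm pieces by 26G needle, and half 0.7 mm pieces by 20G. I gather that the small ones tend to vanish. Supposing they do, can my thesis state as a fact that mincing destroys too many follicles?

Counts like mine come from changing two things at once, since smaller pieces travel through the narrower needle. Expect those grafts to vanish within a month while the large ones survive. Mincing damage is only one possibility, though, as the pieces might also be sheared, trapped in the needle or washed out. Labs differ in their results, so I will check both sizes at equal mass through one 20G needle. I will call the cause unresolved in my thesis and use 0.7 mm pieces with a 20G needle for routine grafts.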